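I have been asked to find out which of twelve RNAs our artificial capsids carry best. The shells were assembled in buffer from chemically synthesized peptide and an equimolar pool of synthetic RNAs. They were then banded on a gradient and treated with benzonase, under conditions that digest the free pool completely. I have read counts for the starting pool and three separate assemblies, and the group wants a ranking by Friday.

I would worry about background if these shells came from a lysate, because cellular complexes can band beside capsids and may keep RNA safe from nuclease. That would call for the same gradient fraction from identically handled cells lacking capsids. Here, though, every ingredient is synthetic, so no cellular complexes exist and there are no cells to mock-process. I can read the protected RNA as carried by the peptide assemblies. I will divide each RNA's share of band reads by its share of input reads, check agreement among assemblies and send the ranking.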